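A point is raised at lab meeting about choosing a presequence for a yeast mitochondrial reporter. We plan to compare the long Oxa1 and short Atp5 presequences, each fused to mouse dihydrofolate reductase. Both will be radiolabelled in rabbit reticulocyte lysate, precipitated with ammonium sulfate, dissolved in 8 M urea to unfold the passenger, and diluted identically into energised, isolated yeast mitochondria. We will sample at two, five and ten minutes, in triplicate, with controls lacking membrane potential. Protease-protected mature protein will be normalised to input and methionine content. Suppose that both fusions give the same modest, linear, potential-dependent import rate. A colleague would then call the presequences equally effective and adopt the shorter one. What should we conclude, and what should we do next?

Let's trace what produces that protected band. The precursor has to remain competent, find a receptor, cross both membranes and be cleaved. Could equal bands be a simple measurement artefact? Normalising to input and methionines deals with unequal labelling, and protease protection with potential dependence argues against surface sticking. A shared plateau could hide a difference, but the signal is still rising linearly. I believe the rates really are similar in this assay.

But your reporter will have to get from a ribosome to a mitochondrion through cytosol, and these precursors have come out of 8 M urea. That treatment is meant to unfold the passenger, but it also denatures the lysate proteins carried through the precipitation and strips off any chaperones or targeting factors bound to the presequence. If one presequence is better because it recruits such helpers, we have removed its advantage before starting the clock.

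The unfolding itself matters too. From what is generally known about import, a long presequence can reach matrix Hsp70 while a folded passenger is still outside, helping the motor to unravel it, whereas a short one may have to wait for spontaneous unfolding. Dihydrofolate reductase folds well, so urea could erase that difference as well. Both effects would make unequal presequences look alike, and the modest common rate is compatible with both fusions having lost assistance, though it doesn't prove that.

So all we can conclude is that they support similar import of urea-denatured precursor into isolated mitochondria. I'm confident that this does not establish equivalence for a reporter. My guess is that Oxa1 will do better under native conditions, but I hold that less firmly.

Before choosing, let's split each fresh translation and import it untreated and urea-treated, side by side, with the same mitochondria and time points. A gap appearing only with untreated lysate would show that the preparation masked it. Since rabbit lysate is not yeast cytosol, we should then compare precursor and mature forms of the actual reporter in yeast, and adopt Atp5 only if it keeps up.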